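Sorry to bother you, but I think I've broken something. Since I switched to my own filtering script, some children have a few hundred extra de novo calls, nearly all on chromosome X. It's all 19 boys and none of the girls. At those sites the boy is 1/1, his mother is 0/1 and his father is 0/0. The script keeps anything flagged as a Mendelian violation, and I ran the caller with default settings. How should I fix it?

You haven't broken anything in the data. With default settings, the caller treats X as diploid in everyone, so a boy who inherits his mother's alternate allele on his single X is written as 1/1. The Mendelian check then expects an allele from his father and flags a violation. These are ordinary inherited variants.

The quickest fix is in your script, with no need to call again. Keep a site only when the child has the alternate allele and both parents are 0/0, since Mendelian violations also include genotyping errors and deletions. On the autosomes, on X in girls and in the pseudoautosomal regions, expect the child to be 0/1. On the rest of X in boys, expect 1/1 with at least about 90% alternate reads and a 0/0 mother. Take the pseudoautosomal coordinates from your own reference build, as they differ between GRCh37 and GRCh38.

Reasonable starting filters are genotype quality of at least 20, depth of at least 10 and no alternate reads in the parents. Lower the depth threshold to about 6 on male X, which has half the coverage. Heterozygous calls there are usually mapping artefacts, though occasionally mosaic.

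If you need correct ploidy for other analyses, call the males again as haploid on Y and on X outside the pseudoautosomal regions. In GATK HaplotypeCaller, that means running those intervals with -ploidy 1 and repeating joint genotyping.

Afterwards, boys and girls should have similar totals, roughly 50 to 90 per genome or one or two per exome, with usually no more than one or two on a boy's X. If an excess remains, check the sexes in your pedigree file and view a few sites in IGV.

If these children are patients, save the rare maternally inherited X variants in a separate list, because that is exactly the pattern an X-linked recessive diagnosis would show.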